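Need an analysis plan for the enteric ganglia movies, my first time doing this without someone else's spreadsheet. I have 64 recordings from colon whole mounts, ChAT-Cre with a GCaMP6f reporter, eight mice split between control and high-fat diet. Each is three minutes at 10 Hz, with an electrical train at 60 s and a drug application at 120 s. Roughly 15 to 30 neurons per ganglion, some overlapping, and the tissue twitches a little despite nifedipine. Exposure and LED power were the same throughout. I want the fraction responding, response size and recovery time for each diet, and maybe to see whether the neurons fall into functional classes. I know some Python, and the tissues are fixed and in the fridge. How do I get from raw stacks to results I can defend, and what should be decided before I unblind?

Build one scripted pipeline on coded files, treating the mouse as your replicate (four per diet).

- Correct motion with Suite2p or CaImAn, draw somata manually, omit overlapping pixels and subtract local background.
- Calculate dF/F against the 10 seconds before each stimulus.
- Define responders as exceeding, say, three baseline standard deviations for 0.5 seconds, checking false positives before 60 s.
- Measure responders' peaks and half-decay times, flagging unrecovered cells.
- Plot each mouse, and fit mixed models with ganglia nested within mice (binomial for fraction responding).

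Before unblinding, freeze thresholds, response windows, motion exclusions, the denominator and one primary outcome. Plot peaks against resting brightness, since autofluorescence can shrink dF/F in weakly expressing cells. If dim cells have small peaks but normal kinetics, report their amplitudes separately. Keep clustering exploratory, checking that classes recur across mice. Stain the fixed tissue soon for GFP, HuC/D and calretinin to count silent labeled neurons and test those classes.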